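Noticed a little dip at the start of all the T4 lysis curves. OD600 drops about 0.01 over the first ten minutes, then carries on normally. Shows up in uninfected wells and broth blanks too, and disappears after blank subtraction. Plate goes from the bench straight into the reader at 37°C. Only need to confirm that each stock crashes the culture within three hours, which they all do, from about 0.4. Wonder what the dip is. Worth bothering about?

No, it isn't worth bothering about. It is most likely the plate warming to 37°C, with slight condensation clearing or small bubbles disappearing. Since it also occurs in broth blanks and subtracts out, it has nothing to do with the phage or cells, and 0.01 is tiny beside a crash from 0.4. Your stocks pass, so keep subtracting the blanks and carry on.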